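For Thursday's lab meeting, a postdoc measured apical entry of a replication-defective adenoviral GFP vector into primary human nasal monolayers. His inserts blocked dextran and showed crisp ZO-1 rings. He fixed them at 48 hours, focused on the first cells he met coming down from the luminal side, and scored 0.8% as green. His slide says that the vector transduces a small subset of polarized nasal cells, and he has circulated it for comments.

The slide's claim is premature. Focusing on the highest cells favors any unpolarized stragglers atop the epithelium, which may be easier to transduce and leave barrier tests looking normal. He should collect complete confocal stacks and place every green cell using orthogonal views. Those sharing the junctional belt count toward the monolayer's percentage, while those above it get their own column. Some of the latter may have been expelled after entry, so he should call them artifacts only after examining vector-free inserts for similar cells, earlier samples for positives within the sheet, and surface washes for shed ones.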